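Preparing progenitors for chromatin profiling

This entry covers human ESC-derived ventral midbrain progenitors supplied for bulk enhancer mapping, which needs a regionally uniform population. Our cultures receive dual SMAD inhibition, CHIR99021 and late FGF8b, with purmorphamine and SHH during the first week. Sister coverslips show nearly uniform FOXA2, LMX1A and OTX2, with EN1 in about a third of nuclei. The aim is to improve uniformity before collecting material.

1. Continue 2 µM purmorphamine until harvest in half the wells. Stopping after a week can limit EN1 even when FOXA2 is everywhere.
2. Match all other factors and the harvest day, because WNT, FGF8 and culture age also influence EN1.
3. Score EN1/LMX1A double-positive cells among all nuclei. FOXA2, LMX1A and OTX2 percentages can stay flat despite a large EN1 gain.
4. Repeat across at least three differentiations, since supporting evidence is thin. Use the consistently better schedule, provided the EN1-positive cells retain FOXA2 and OTX2, which support ventral midbrain identity.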